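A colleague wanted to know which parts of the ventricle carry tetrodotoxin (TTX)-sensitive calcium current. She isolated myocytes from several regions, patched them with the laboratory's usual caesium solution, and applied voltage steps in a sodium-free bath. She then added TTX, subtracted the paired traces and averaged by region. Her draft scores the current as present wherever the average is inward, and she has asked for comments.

This scoring could label a region negative even though it has the current. Caesium escapes through the sodium channels that admit calcium, and TTX stops both movements. The subtracted trace is therefore their sum, in which efflux can outweigh influx.

She should repeat every region with impermeant N-methyl-D-glucamine (150 mM) replacing pipette caesium, keeping sodium and potassium out too, and then compare capacitance-normalised difference curves. The remedy has been tested only sparingly, in mouse cells, so she should confirm that outward difference current is gone in each cell before averaging.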